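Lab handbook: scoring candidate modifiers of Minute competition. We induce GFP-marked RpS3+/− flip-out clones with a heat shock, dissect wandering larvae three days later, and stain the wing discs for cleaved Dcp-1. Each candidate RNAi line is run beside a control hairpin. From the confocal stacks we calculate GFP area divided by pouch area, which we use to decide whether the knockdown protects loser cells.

1. Sex larvae before dissection and compare within one sex. Minute cells cover substantially less pouch in males, so extra females can mimic protection.
2. Heat-shock same-sex controls alongside every line, because coverage shifts between batches.
3. Separately score the apoptotic fraction of losers within two cell diameters of winners. Border death shows no detectable sex difference, so coverage cannot stand in for killing.
4. Keep separating sexes if you switch to autosomal FLP. The gap persists there and is absent in neutral clones, making unequal induction an unlikely cause.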